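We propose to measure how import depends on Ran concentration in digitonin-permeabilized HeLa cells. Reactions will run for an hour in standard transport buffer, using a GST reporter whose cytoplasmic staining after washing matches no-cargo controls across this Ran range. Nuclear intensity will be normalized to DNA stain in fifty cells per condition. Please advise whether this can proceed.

Whenever dilute material meets an extensive support, I consider whether accumulated weak attractions will strand it there. Certain inhibitors called molecular tweezers, for example, cling to assay beads and so appear inactive. In permeabilized cells, cargo can be caught on cytoplasmic remnants and obscure import, which is grounds for including 0.01% Triton X-100.

That error requires cargo to remain on the remnants after washing. This reporter leaves no more cytoplasmic stain than omitting it altogether, under the very conditions proposed, so a detergent would have no background to remove. I recommend running the titration as written, in the standard buffer.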